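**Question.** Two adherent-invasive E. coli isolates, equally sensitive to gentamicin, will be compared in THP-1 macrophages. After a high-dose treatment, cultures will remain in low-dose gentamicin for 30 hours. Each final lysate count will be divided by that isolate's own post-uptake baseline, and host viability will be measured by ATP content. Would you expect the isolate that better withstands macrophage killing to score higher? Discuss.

**Model answer.** Unequal uptake is the obvious concern, but dividing by each isolate's baseline already allows for it.

The deeper difficulty is that a process is being judged from the contents of a single compartment. Those contents reflect every route out, so something that passes through successfully can look like something that failed. In plants, a tagged protein can carry RNA into organelles called peroxisomes and yet scarcely be found there, possibly because it is exported or broken down afterwards.

Here, bacteria can disappear from macrophages by dying or by emerging alive, whereupon gentamicin kills them. The more resistant isolate should score higher if multiplication and exit are similar. If it exits much more often, it could score lower and be wrongly described as well cleared. ATP readings offer no assurance, since scattered dying macrophages can expel bacteria without noticeably changing the well's average.

Release must therefore be measured. At 28 hours, I would wash twice, plate the final wash to detect leftovers, and supply medium without antibiotic. At 30 hours, I would plate all the supernatant and the corresponding lysate, reporting the released share beside retention. Separate wells would cover earlier intervals. Because division outside the cells would exaggerate release, and optical density can overlook it, I would also observe each isolate microscopically in the assay medium, and shorten the collection if it divides within two hours.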